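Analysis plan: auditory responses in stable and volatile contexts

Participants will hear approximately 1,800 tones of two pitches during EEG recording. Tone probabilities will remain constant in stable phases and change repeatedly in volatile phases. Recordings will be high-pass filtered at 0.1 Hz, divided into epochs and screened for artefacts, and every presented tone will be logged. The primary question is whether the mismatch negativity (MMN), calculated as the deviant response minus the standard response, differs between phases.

**Primary labelling.** In every phase, a deviant will be a pitch change preceded by at least two identical tones. Standards will be the third tone of each run, giving the same minimum history and similar counts.

**Rationale.** The conventional minimum of five would retain only about 50–60 trials per tone type and phase. This is enough to show the MMN, but it can miss the phase interaction, which is smaller and carries roughly double the measurement error. For single-trial noise σ and cell counts n₁ to n₄, a participant's interaction has standard error σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄). Drift surviving our filter raises σ. Because stronger filtering can distort components and shift effects, we will gain precision by retaining trials.

**Trial counts.** Expected deviant yield is approximately N(pᵏq + qᵏp) for N independent tones, probabilities p and q, and minimum run k. At p = 0.85, using two instead of five nearly doubles the yield and lowers error by almost 30%. Actual counts will be tabulated per cell before and after artefact rejection.

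**Primary test.** We will subtract each participant's volatile MMN from their stable MMN and test the group mean against zero. The analysis will include central electrodes and latencies around and just before 200 ms.

**Sensitivity analyses.** We will repeat the test with a five-tone minimum and identical preprocessing, reporting both effect sizes with confidence intervals. A similar estimate with a wider interval will be read as suggesting low power. We will also match preceding run lengths across phases to assess whether local repetition accounts for the effect. A clear overall MMN will not be taken to validate a null interaction.

**Limitations.** The preference for two over five rests on one paradigm in young men, with drug and placebo groups pooled. Two has not been established as the best possible minimum.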